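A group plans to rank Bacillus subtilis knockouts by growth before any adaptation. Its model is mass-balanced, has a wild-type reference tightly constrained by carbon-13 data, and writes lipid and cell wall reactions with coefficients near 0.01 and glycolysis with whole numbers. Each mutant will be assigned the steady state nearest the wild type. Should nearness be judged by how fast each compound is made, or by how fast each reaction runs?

A poorly determined reference is the usual concern, but the labelling data give both options a reasonable starting point.

More important is that a distance is being built from coordinates whose scales were chosen separately, for convenience. Stretch one axis of a map and a different town may become the nearest, although nothing has moved. Any search for a closest solution inherits such choices.

Each reaction rate is one axis. Writing a lipid reaction with a hundredth of its ordinary coefficients multiplies its flux by 100. The same physical change then costs 100 times as much under an absolute distance, and 10,000 times as much under a squared one. The solver will tend to preserve lipid and wall fluxes at the expense of other pathways. Growth could err in either direction, and the group might discard a viable strain as dead.

The group should compare compounds. Objectives summed over fluxes, including both forms of minimization of metabolic adjustment (MOMA), depend on reaction scaling, whereas the factor cancels in metabolite turnover. Split reversible reactions into two nonnegative directions, in the reference too, and express each internal metabolite's total production as a sum of coefficients times fluxes. Minimize the total absolute departure from wild-type production, under steady state, bounds and the knockout. Evidence for better accuracy is limited to yeast, but scale independence holds for any network. To test the code, multiply several reactions by 100 and divide their bounds and reference fluxes likewise. Growth and the optimal distance should stay unchanged.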